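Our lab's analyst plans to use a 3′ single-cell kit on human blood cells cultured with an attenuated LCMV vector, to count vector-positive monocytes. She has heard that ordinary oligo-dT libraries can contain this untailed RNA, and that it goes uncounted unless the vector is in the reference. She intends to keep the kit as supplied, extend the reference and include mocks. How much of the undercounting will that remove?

Most people would reach first for virus-specific primers, expecting oligo-dT to capture nothing. Her starting point is more economical, because standard 5′ chemistry does detect this RNA. With GEM-X 5′ and replication-competent vectors in HLA-DR-enriched blood cells, about a third of monocytes are positive a day after a multiplicity of 1. That expectation needs checking with a 3′ kit.

Adding the four viral genes and transgene fixes the loss of reads that had nothing to align to. It cannot restore molecules that were never captured or sequenced, so she cannot put a percentage on the overall recovery in advance.

She should aim for 30,000 or more reads per cell, call cells with any vector gene positive, and check exposed samples' empty droplets and lymphocytes as well as her mocks. Flow cytometry for a viral protein on a parallel aliquot will give her a comparison. A large shortfall would justify trying deeper sequencing and then custom primers, which might help. A large excess would justify trying a higher threshold.

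I recommend proceeding with that comparison added, and reporting monocytes as RNA-positive without claiming productive infection.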